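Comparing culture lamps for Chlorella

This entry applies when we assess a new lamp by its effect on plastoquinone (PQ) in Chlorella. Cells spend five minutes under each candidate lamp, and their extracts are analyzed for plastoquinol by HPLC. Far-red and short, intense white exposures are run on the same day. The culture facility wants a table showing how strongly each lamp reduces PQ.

Rank lamps by the reduced fraction of total PQ, and do not assume that the intense exposure marks a maximum. In Chlamydomonas, a short saturating exposure reduces about half the total, yet minutes of moderate light can reduce about two-thirds. Exchange with stored PQ is the inferred cause. Chlorella may behave differently, so these settings are starting points to verify.

1. Load 10–15 million cells onto each glass-fiber filter, illuminate, and grind in dry-ice-cold ethyl acetate under that lamp. The redox state shifts quickly if the light changes.
2. Reduce one aliquot of each extract with 5 mM NaBH₄. This reveals total PQ, so the untreated plastoquinol signal divided by the treated signal is the reduced fraction, F.
3. Measure F_ox after ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹. Compare with 20 µM DCMU, which blocks electron input from photosystem II.
4. Measure F_red after 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Compare with 5 µM DBMIB added one minute before. Agreement suggests that the quickly accessible PQ is saturated, but longer exposures may still go higher.
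5. Cross-check the references with two-hour dark aerated and anoxic incubations, which do not depend on lamps. Avoid fluorescence qL, which can miss strong PQ reduction.
6. Tabulate F first, with both references, spectrum, intensity and duration. Keep durations equal, because time itself can change F.
7. Add 100 × (F − F_ox)/(F_red − F_ox) as an index, with propagated errors because a small denominator magnifies them. Keep values above 100%, since capping them would make different lamps look identical. Do not call this a thylakoid percentage.
8. If F exceeds F_red, follow F and total PQ per cell through time. A rising F with a steady total is consistent with recruitment from storage, while a growing total points to synthesis.
9. Repeat the calibration whenever the strain or growth conditions change, because the accessible share may change too.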